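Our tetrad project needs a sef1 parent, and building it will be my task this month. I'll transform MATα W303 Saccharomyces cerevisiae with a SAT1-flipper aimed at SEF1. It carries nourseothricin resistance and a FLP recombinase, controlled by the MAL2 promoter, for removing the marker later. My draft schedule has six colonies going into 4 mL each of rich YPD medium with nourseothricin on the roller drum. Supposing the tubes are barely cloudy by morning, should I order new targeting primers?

Faint tubes would be no reason to reorder. Correct W303 clones with this flipper at SEF1 struggle in liquid nourseothricin medium while still growing on nourseothricin plates.

I'll therefore restreak all six on YPD agar containing 10 or 75 µg/mL drug, choosing a level that blocks untransformed cells, and confirm the insertion by PCR. The roller drum can wait until a confirmed clone grows well overnight at a dose that stops its parent, with both started equally at 0, 10 and 75 µg/mL. If it fails there, I'll keep it and work from plates.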